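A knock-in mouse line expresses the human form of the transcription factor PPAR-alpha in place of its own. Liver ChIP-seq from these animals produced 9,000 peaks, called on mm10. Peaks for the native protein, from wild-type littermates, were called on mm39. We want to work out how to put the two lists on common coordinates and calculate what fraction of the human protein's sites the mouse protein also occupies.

Peaks arise where reads pile up on a reference, so their coordinates describe the bound DNA, whatever the protein's origin. When that DNA is compared across distant species, divergence makes aligners miss different regions, and calling a peak non-alignable requires failure in both pairwise chains and an independent multispecies alignment. Here, both references are mouse assemblies, with nearly identical sequence. It follows that ordinary liftOver from mm10 to mm39 suffices. Note any unconverted peaks. If M peaks convert and K of them overlap wild-type peaks, the shared fraction is K/M.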